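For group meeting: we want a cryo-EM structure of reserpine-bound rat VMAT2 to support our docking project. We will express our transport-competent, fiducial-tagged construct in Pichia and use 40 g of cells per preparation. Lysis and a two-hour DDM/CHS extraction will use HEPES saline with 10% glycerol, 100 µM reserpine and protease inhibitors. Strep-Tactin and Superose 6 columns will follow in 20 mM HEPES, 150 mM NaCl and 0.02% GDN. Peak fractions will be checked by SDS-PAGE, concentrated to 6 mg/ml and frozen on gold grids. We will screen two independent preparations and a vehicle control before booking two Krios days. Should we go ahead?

Our main uncertainty is whether reserpine will bind under these conditions. It occupies the cytoplasm-facing state of VMAT2, which the working transporter reaches efficiently when a proton gradient drives it there. We first add the drug during lysis and extraction, just as that gradient disappears. A transport-competent construct could then rest in a lumen-facing or occluded state and give us an excellent map with an empty pocket, although labs have had mixed results with this kind of loading. Using 100 µM may drive some binding, but reserpine is poorly soluble and will partition into micelles, so we cannot count on concentration to compensate.

Could we also lose the drug on the columns, where the buffers contain none? That worries us less, because properly bound reserpine dissociates very slowly. Pichia expression and exchange from DDM/CHS into GDN are reasonable, and retained transport argues against the fiducial locking the protein. Our checks, however, would miss failed loading. Empty and bound protein could look alike on gels, gel filtration and screening micrographs, and a second preparation would simply repeat the problem.

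We could load intact cells, but that depends on the transporter sitting in acidified yeast compartments, which we have not established. Weakening the cytoplasmic gate should expose the site without a gradient. It would probably sacrifice transport, an acceptable price for docking provided the substitution lies outside the pocket.

We should hold the Krios booking and make a gate mutant, replacing the rat equivalent of human Tyr418 with serine. Since neither its success nor the parent's failure is certain, we will take both through the planned purification at small scale and measure reserpine per transporter in the peak by LC-MS, using neighbouring fractions to estimate micellar carryover. The 40 g preparations can go ahead once a construct approaches one drug molecule per protein.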